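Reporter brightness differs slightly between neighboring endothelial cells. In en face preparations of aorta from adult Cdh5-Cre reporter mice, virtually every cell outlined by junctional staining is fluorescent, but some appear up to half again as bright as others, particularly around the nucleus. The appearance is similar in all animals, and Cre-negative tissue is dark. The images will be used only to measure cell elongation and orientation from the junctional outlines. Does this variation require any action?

No, this needs no action. Differences of up to half again are normal between neighboring endothelial cells. Once Cre has switched a reporter on, brightness depends on the reporter's own promoter and on cell shape, so a dimmer cell is no less recombined than a bright one. Aortic endothelial cells are also very thin at their edges and thickest around the nucleus, which puts more fluorescent protein in the light path there.

Near-complete labeling, a consistent appearance across animals and dark Cre-negative tissue are what you expect from a line that is working well. Your measurements come from the junctional outlines, so reporter intensity does not enter into them. Segment on the junctional channel alone, and include bright and dim cells alike.

For the analysis, record the direction of flow in each image so that angles share a common reference, and compare the same aortic region between animals, since cells are naturally rounder and less aligned in the inner arch and around branch openings. Leave out cells cut by the image border and summarize the results per mouse. You can go ahead with the images you have.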